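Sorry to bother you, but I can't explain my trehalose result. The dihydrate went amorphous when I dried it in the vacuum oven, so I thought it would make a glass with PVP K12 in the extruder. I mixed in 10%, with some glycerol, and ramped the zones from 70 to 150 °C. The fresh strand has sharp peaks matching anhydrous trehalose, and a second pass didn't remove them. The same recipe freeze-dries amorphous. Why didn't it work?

Most likely the trehalose crystallized in the barrel before the PVP was fluid enough to dissolve it. A vacuum oven removes water as it is released, so the lattice collapses into a dry glass. An extruder traps that water, and around 100 °C the wet, mobile sugar can readily become the anhydrous beta form, probably helped by the glycerol. That form melts near 210 °C, which explains why a second pass at 150 °C did nothing. Freeze-drying starts with everything dissolved and avoids this route.

I'd next use your vacuum-dried trehalose, after checking by XRD that it is still amorphous. Dry the PVP too, and protect both from room humidity. Blend the glycerol into the PVP first, using as little as torque allows. Keep the throat cool, set the remaining zones to about 135 to 145 °C and knead early. That puts you above dry trehalose's Tg of roughly 115 to 120 °C while limiting its time to crystallize. Start with fresh material and a clean barrel, since the old strand is full of seeds.

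If you need to use the dihydrate, melt the PVP and glycerol upstream, then cool the melt to where the sugar loses water but doesn't yet recrystallize, judged by DSC in a pinhole pan. The cooler melt may need more glycerol. Feed the dihydrate separately, just before an intensive kneading section, and vent afterward. It then has a chance to mix while briefly disordered. This is less certain, because with water trapped it may convert straight to the beta form.

Before running, heat small portions of the dihydrate and pre-dried blends to 140 °C in sealed pans, hold for five minutes and check them by XRD or polarized microscopy. If only the dihydrate blend crystallizes, water is the culprit. If both do, repeat without glycerol to see whether that needs cutting.

Give the freeze-dried material the same treatment, because freeze-drying can trap a mixture that separates when heated. If that crystallizes even when dry, 10% is probably too much for this matrix, so try 5%. If it stays amorphous, extruding that powder is your fallback.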